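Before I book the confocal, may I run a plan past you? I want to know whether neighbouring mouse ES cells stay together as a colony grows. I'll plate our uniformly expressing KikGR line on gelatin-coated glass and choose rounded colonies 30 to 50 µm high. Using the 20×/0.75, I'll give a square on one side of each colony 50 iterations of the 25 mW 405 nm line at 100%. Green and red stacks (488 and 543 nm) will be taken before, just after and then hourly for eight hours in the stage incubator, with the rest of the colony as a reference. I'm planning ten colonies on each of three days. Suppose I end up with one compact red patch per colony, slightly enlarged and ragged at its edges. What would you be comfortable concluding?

My first thought is whether the violet light could hold the patch together by injuring it, since arrested cells would also stay put. Fifty passes at full power sounds severe, but only part of the 25 mW reaches the sample, and at ordinary scan speeds each point is lit for microseconds per pass. Without a sensitising DNA dye, that is a plausible conversion dose. To mislead, it would have to immobilise most red cells for eight hours without obvious blebbing, death or loss of divisions compared with the green side. An enlarging patch with ragged edges makes that unlikely, and your stacks let you check.

Next I wonder about depth. The beam converts above and below focus, so in a colony 30 to 50 µm high I expect a flared column of red, with some partly converted cells at its margins. That could look like spreading if I compared it with the square you drew. Your immediate post-conversion stack records the real starting shape, though, so comparing in three dimensions deals with it. Red KikGR is also stable enough to reveal departing cells after the single division most could manage.

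I would be comfortable concluding that neighbouring cells and their daughters largely stay together over eight hours in these colonies, with growth and local jostling explaining the larger, ragged outline. Extensive mixing would have interspersed red and green cells. I would stop short of saying that each cell keeps its exact neighbours, because exchanges within the patch are invisible. Go ahead and book it.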